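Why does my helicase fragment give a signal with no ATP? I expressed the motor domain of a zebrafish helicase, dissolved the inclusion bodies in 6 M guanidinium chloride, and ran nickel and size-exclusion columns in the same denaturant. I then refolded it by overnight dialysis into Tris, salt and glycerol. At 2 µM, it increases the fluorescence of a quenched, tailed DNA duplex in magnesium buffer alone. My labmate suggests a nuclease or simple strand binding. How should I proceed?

A folded motor domain can hold cellular nucleotide through affinity purification and a night of dialysis, and so appear to work unfueled. With a natively purified fragment, that would justify comparing A260/A280 and dialyzing further first. Yours, however, went through two columns unfolded in guanidinium. That dismantles the binding pocket and separates the protein from small molecules, and your refolding buffer supplied no nucleotide. Your labmate's suggestions are the right place to start.

1. Run the reaction products on a denaturing gel beside untreated substrate. This is the most informative test, because cutting and strand separation can both move a dye away from its quencher. Shortened strands indicate a nuclease.

2. Stop another aliquot with EDTA, SDS and proteinase K, adding an excess of unlabeled competitor strand to prevent the labeled strand from reannealing. Run it on a native gel with intact and heated duplex as markers. Include a protein-free reaction stopped identically. Free, full-length strand shows real separation.

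3. Titrate protein against a fixed amount of DNA, and measure single-strand binding over the same range. Passive melting generally needs enough protein to coat the released strands, and weakens as the duplex becomes longer or richer in GC pairs.

4. Mix the protein with the fluorescent strand alone. Binding near a dye can change its brightness without opening any base pairs.

5. If you find cleavage, assay a mock preparation from empty-vector cells and test your buffers. Add an ion-exchange step and see whether the cutting separates from your fragment.

6. Finally, compare reactions with and without ATP, alongside an identically refolded Walker A lysine-to-alanine mutant. Stimulation that the mutant lacks is evidence of a working motor.

If the strands are intact and their separation tracks binding, report the result as consistent with passive melting.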